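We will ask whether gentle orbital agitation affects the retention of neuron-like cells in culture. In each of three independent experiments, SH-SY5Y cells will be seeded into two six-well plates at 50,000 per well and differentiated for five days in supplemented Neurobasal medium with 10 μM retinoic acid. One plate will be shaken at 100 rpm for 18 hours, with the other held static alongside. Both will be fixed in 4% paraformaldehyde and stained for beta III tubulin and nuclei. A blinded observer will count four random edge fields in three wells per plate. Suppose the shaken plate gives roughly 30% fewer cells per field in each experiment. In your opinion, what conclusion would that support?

The first thing I would check is whether the plates could have differed before shaking. Seeding 50,000 cells over about 9.6 cm² gives roughly 50 per mm². With fields of around 1 mm², twelve fields contain some 600 cells before any growth, so counting noise is about 4%, or more with clumping. Pipetting from a mixed suspension adds perhaps 5 to 10%. Uneven plating would have to produce a 30% deficit in the plate destined for shaking three times running, which is unlikely unless that plate is always seeded or handled differently.

Slower growth could also lower the count without any cells being lost. However, the static cells would need to increase by about 43% in 18 hours while the shaken ones stopped entirely, which implies a doubling time near 35 hours. After five days in retinoic acid, growth is probably much slower, perhaps 10 to 20% over that interval. Detachment is more plausible. Assuming 2 mL of medium and a 2 cm orbit, shear is roughly a few tenths of a pascal, repeated over 108,000 cycles on cells that adhere fairly weakly.

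The remaining question is how well the edge represents the well. The medium is only about 2 mm deep, and the travelling wave can be of similar height, so peripheral cells experience large swings in depth and shear. They are rewetted every 0.6 seconds, far too quickly to dry, but losses there may exceed those at the centre. That limits how widely the percentage applies, while leaving the comparison between matching edge regions fair.

The result would support the conclusion that shaking at 100 rpm for 18 hours reduces retention of differentiated SH-SY5Y cells at the well periphery by about 30%, most likely through detachment. Report it as an edge measurement, with the orbit diameter and medium volume. The counts alone would not tell you whether the missing cells were alive when they detached.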